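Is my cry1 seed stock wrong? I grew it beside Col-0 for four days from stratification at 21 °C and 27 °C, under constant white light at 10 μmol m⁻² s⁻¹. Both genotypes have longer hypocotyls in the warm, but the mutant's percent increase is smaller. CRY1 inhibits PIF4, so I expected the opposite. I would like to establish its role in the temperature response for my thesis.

Your result is expected under those conditions and is no reason by itself to doubt the seed. The direction of the cry1 phenotype depends on the regime, so select intensity, growth schedule and photoperiod in combination.

Without long nights, Col-0 warmed from germination responds strongly at 10, and cry1 responds less. At 40, Col-0 loses about half its response and the mutant overtakes it. At 100, Col-0 barely responds while cry1 still roughly doubles. With a cool start at 100, however, Col-0 more than triples and leads again. Long nights change matters further, as wild type can roughly triple over seven 8-hour days at 150 without pre-growth.

For your thesis, I would proceed as follows.

1. Try both genotypes at 10, 40 and 100 under your lamps. Also hold plates at 100 and 21 °C for four days, then transfer half to 27 °C for four days. Wherever constant light gives a feeble Col-0 response and a large cry1 response, dimming or pre-growth is the remedy.

2. Test short against long days locally, because photoperiod effects differ between laboratories.

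3. Collect at least 30 lengths per group in each of three biological replicates. Compute 100 × (L27 − L21)/L21 from the means, then express the mutant's increase as a fraction of Col-0's. Show raw lengths, since being tall at 21 °C reduces the percentage.

4. For a phytochrome assay free of cryptochrome interference, use monochromatic red at 10 for four days. Expect gains near 140% in constant light or long days and nearer 80% in short days. That short-day drop does not extend to bright white light.

5. Verify each assay with its own controls. In constant red, expect almost no response from phyB and about 40% of normal from pif4. In the white-light transfer, expect almost none from pif4 and about a third from phyB.

State your conclusions for each regime. Evidence for the reversal is sparse, its cause is unknown, and transfer confounds age with temperature history. A lower percentage alone cannot establish CRY1 as a direct activator of warm signaling.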